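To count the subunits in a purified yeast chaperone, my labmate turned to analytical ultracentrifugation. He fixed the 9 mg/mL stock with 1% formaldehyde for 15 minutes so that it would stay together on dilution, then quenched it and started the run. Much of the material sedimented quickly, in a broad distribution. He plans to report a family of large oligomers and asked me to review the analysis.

Those oligomers may be products of fixation. At the 1% used for cells, formaldehyde can aggregate purified protein within 10 minutes, and any sizing instrument will then report heavier particles. He should treat new stock with 1 mM freshly dissolved BS³ in amine-free buffer, pH 7.4, for 30 minutes and quench with 50 mM Tris, pH 8. This reagent usually preserves overall shape. If he needs formaldehyde, 0.1% for at most 20 minutes is the fallback. Few proteins have been checked, so he should sediment untreated chaperone alongside and distrust large species that appear only after treatment.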